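A drug fails in the mice normally used for dengue, and the quick verdict is that it's useless. But those mice lack interferon receptors. An antiviral that acts on the host can fail in their cells while working in normal ones, possibly because it needs interferon signalling.

Or a cross-linking experiment in yeast finds no partner, and you decide that two proteins never touch. But a standard plasmid carries a stray transfer RNA gene, which reportedly reduces incorporation of the cross-linker, perhaps by competing for its codon.

One stock lacks something and the other has something extra. Neither is the neutral setting its user imagined.

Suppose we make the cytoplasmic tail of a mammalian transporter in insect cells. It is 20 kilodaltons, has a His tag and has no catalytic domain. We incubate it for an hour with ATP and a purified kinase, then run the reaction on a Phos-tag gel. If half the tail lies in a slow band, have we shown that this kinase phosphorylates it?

Again we have borrowed a standard stock and assumed it is silent, so its doings will be entered under our experiment. The insect cells resemble the plasmid in bringing extra machinery, namely their own kinases. Notice that the error reverses, however. The earlier cases hid real effects, whereas this could invent a substrate. And since we can't strip a cell of its kinases, we must clean the product.

Even E. coli can deliver a substrate already phosphorylated, probably through its own enzymes. For our tail that's a suspicion, which we settle by running the starting protein with and without phosphatase. If a slow band collapses, dephosphorylate the batch, unless the kinase needs a priming phosphate. Repurify so that leftover phosphatase can't oppose the reaction. Then measure the slow fraction at time zero and at one hour, and claim only the difference.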